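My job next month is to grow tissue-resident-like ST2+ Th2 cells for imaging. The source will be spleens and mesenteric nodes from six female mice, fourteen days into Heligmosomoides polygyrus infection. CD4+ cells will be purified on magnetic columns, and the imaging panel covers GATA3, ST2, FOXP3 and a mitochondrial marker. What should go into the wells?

The usual fear is mistaking ST2+ regulatory cells for Th2 cells, but FOXP3 in the panel takes care of that.

More important is that half the differentiation will have happened before I start. A protocol built to take cells from the beginning supplies cues that experienced cells have moved past, and I can't assume that giving them twice is harmless.

The infection will have done the priming, so anti-CD3/CD28 would be the repeated cue. In this system it reduces both the percentage and the count of ST2+ cells, by an unknown route, and adding IL-33 rescues little. I'd be searching slides full of the wrong Th2 cells.

So the antibodies stay out, along with the unnecessary IL-4 and anti-IFN-γ. Each uncoated well of a 12-well plate gets 1.2 mL of total CD4+ cells at 0.5 million/mL in complete RPMI, with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33, for five days. For extra yield I'll add IL-25 and TSLP together at 25 ng/mL each, since neither helps singly.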